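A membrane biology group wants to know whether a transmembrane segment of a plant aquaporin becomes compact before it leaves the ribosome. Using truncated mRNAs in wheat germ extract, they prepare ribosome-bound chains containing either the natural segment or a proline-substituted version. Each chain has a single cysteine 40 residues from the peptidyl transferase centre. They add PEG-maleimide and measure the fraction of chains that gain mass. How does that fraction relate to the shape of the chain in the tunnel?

Most people would first call the less labelled chain more compact. However, labelling requires both that the cysteine has emerged and that it then reacts. Approximately,

f(d) = P × E(d),

where d is the distance in residues, E rises from zero to one with emergence, and P is the construct's labelling level outside the tunnel.

Compaction moves the rise in E. Extended residues span 3.5 Å and helical residues 1.5 Å, so a 100 Å tunnel containing h helical residues holds roughly (100 + 2h)/3.5 residues. At d = 40, E is probably near one for both chains, leaving f = P. Because P varies between constructs and can be lower for extended chains, the comparison can point backwards.

The remedy is to recover E = f/P. Scan each construct from 45 inward to 20 in steps of five, extending until floor and plateau appear. Divide by its own plateau and find the interval where E crosses one half. A crossing at larger d means greater compaction, though not necessarily a helix. Support comes from one bacterial peptide, so calibrate with compact and extended references in wheat germ.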